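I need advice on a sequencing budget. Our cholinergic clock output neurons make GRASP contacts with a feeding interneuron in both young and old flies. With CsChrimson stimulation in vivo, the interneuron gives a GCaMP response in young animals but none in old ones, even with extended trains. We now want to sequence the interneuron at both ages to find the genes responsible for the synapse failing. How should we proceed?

Before paying for sequencing, check that transmission has failed. Inhibition could be concealing a working pathway in old flies, sending you after the wrong genes. At both ages, bathe the brain in 150 µM picrotoxin and 50 µM CGP54626 for 15 minutes, then repeat dendritic imaging in that solution. These are starting doses, so test 300 µM picrotoxin too. Expect spontaneous events, and require light-locked responses that drug-treated flies without retinal lack. Recovery would show that a pathway survives, without locating the inhibition. Continued silence would not prove synaptic failure.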